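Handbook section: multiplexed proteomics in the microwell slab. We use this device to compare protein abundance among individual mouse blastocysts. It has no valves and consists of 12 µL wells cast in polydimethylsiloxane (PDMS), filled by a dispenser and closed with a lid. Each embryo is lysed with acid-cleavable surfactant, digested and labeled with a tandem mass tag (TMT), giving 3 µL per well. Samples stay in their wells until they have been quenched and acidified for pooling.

Quench with Tris in this slab. The hydroxylamine used in tube protocols, followed by formic acid, can darken PDMS and produce bubbles that displace sample.

1. Coat the wells with 0.01% dodecyl maltoside for one hour, rinse and dry. Avoid albumin, which consumes TMT and can cost most of your identifications.
2. Digest without protease inhibitors, because they remain in the well and hinder cleavage.
3. Label for one hour with TMT freshly prepared in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). Neat acetonitrile escapes quickly through PDMS.
4. Add 1 µL of 200 mM Tris, pH 8, to reach 50 mM. Its primary amine consumes spare tag. For other volumes, add current volume × target concentration / (stock concentration − target concentration).
5. Shake for one hour. Mixing in small devices can outlast the familiar 15-minute quench.
6. Add 4 µL of 10% formic acid to reach 5% in 8 µL. TEAB can stay in the recipe, since Tris avoids the bubbling even with bicarbonate present.
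7. Hold at 40 °C for 55 minutes to cleave the surfactant, then pool and desalt on C18.

Make three checks when setting up.

1. Photograph a blank slab after each addition. Wells should look as clear after acid as after labeling. If they do not, leave out the quencher and TEAB in turn to locate the cause.
2. Add unlabeled peptide to a spare quenched well. If it gains tags, increase the Tris time or concentration, since active reagent could cross-label pooled embryos.
3. Search with TMT as a variable modification. Count fully labeled matches separately, because counting any tag overstates success.

The blank matters because the incompatibility is known only qualitatively, from one platform, and its mechanism is unproven. These Tris conditions may not be optimal. Hydroxylamine is still suitable for quenching and acidifying in tubes.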